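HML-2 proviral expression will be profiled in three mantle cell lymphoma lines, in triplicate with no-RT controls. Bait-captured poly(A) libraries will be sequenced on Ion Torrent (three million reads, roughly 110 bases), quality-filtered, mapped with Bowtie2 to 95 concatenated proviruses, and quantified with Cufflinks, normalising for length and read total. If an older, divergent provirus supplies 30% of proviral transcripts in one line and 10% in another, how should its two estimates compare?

We are comparing one provirus with itself across two lines, so let's see which biases cancel. Its length is the same in both, and its divergence helps us, since 110-base reads will usually carry enough distinguishing positions to separate it from its relatives.

Divergence could, however, reduce capture by the baits. Suppose we recover it half as efficiently as the other proviruses. A true 30% becomes 15/85, or about 18%, and a true 10% becomes 5/95, or about 5.3%. Both shares are too low, but their ratio is about 3.4. Even with very poor capture, the ratio only approaches 3.9, provided the remaining proviruses are recovered about equally well on average in the two lines. Long baits also tolerate a fair amount of mismatch, so this is unlikely to change our conclusion.

We should also consider the restricted reference, because reads from solo LTRs or related elements have nowhere to map except our 95 proviruses. To flatten threefold to twofold, stray reads would have to add about ten percentage points to this one locus in both lines, as much as its entire signal in the lower line. That is unlikely. Unrelated transcripts are depleted by capture and mostly will not align, while solo LTR reads land on the ends and tend to be shared among similar copies. We can check by confirming that coverage extends across the internal sequence. With three million reads, counting noise at these abundances should be small.

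So we should expect the estimate to be roughly three times higher in the 30% line than in the 10% line, perhaps slightly more if capture is poor. The individual values need not equal 30% and 10%, and because we normalise within the proviral pool, the ratio describes its share of HML-2 transcripts rather than its transcripts per cell.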